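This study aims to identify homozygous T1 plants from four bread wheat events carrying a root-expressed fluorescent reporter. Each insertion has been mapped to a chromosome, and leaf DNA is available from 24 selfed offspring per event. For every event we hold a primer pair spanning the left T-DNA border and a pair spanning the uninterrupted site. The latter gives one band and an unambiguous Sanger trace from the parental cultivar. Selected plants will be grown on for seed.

Plants with both bands will be recorded as provisional until the assay has identified homozygotes. The parental trace cannot establish specificity, because a perfectly matched template can outcompete the other two subgenomes. When both target copies are interrupted, a homeolog may yield a band of identical size. Parental and no-template controls cannot detect this, and its frequency is unknown, so each event will be assessed separately.

1. We will align each site with its homeologs and paralogs, ensuring that the primers' 3' ends sit on distinguishing bases and that the amplicon contains diagnostic positions.

2. We will attempt both insertion junctions and record failures.

3. We will genotype each family, expecting one third of carriers to be homozygous. The probability of none among n carriers is (2/3)^n, or under 1% for twelve.

4. As the primary analysis, we will sequence the site product from the two-band plants themselves. Reads will be compared with all three subgenomes and with the genomic portion of the junction product. Target bases will support hemizygosity, whereas consistent homeolog bases will indicate a probable homozygote.

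5. Where products are off target, we will design primers with more 3' mismatches to the homeologs, over a wider interval if necessary. Acceptance requires that probable homozygotes lose the band and hemizygous siblings retain it. A confirmed homozygote will then accompany every run as a negative control, and sequencing can stop.

6. Where products are on target but homozygotes remain absent, we will treat the insertion as suspect, favor other events and make no Mendelian assumptions. A failed junction adds to that suspicion, although the evidence for this link is thin. Lethal deletions or rearrangements will be reported only as possibilities.

7. Before bulking seed, we will run the junction PCR on 16 unselected selfed progeny of each chosen plant. All must be positive, since a normal hemizygote has a 99% chance of yielding a negative. Marker resistance will not substitute, because other insertions could confer it.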